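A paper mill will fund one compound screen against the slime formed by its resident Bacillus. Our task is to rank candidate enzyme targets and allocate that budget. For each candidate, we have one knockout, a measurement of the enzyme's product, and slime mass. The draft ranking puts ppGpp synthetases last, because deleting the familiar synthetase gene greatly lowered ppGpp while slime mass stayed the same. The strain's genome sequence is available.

The ranking will wait until each family's copies are covered. A synthetase that adds little to total ppGpp could govern slime, so the current knockout may badly understate what an inhibitor would achieve.

We will identify paralogs and other ppGpp-producing families by protein similarity, disrupt each, and measure slime even where ppGpp is unchanged. If single mutants show nothing, we will combine them. Families will be ranked by slime reduction, and the screen will use the copy responsible. Because other laboratories' findings are inconsistent, we will verify that assignment by complementation before spending.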